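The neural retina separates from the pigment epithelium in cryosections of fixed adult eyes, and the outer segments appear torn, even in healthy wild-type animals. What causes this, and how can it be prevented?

This is almost certainly a processing artefact. Outer segments only interdigitate with the pigment epithelium, with no junctions holding them, so they tear when the retina shrinks or is pulled away from the eye wall. The usual causes are handling before adequate fixation, osmotic shrinkage and cutting stress.

Enucleate promptly with curved scissors, without squeezing the globe or pulling the nerve. Puncture the cornea and fix the whole eye in fresh, methanol-free 4% paraformaldehyde in PBS for 30 minutes before removing the cornea. Fix for another hour or so, then ease out the lens. Take the eyecup through 10% and 20% sucrose until it sinks, then 30% overnight at 4°C. Fill it with OCT, avoiding bubbles, soak for 30 to 60 minutes and freeze in isopentane on dry ice. Cut at 12 to 16 µm and about -20°C with a fresh blade, and dry on charged slides for an hour.

To find the damaging step, inspect the eyecup after dissection and again after sucrose. If it stays attached but the gap varies between neighbouring sections, suspect cutting, and rotate the block or try tape transfer.

If detachment persists, leave the lens in and fix longer, provided your antigens tolerate it. For morphology alone, Davidson's fixative and paraffin usually preserve attachment better.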